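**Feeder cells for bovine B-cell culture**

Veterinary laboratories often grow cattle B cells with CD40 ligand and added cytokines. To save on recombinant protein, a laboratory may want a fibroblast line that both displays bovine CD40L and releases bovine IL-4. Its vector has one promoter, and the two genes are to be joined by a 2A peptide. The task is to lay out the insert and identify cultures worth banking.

Begin with the membrane protein. CD40L has type II topology, so its C-terminus faces outward, and designers naturally want to place it last, clear of the 2A remnant. However, a type II protein downstream of a secreted one can lose nearly all surface expression with little change in secretion. Screening by IL-4 ELISA alone could therefore fill a freezer with useless feeders.

Assemble a Kozak sequence, complete CD40L lacking only its stop codon, T2A, and IL-4 with its signal peptide and termination codon. The ligand's own signal anchor handles targeting, so no leader is added.

This layout rests on a single mouse protein pair and remains a hypothesis for cattle proteins. Build the opposite order too, and transfect each beside separate plasmids using the same total mass of DNA. Around 48 hours later, assay intact cells for CD40L by cytometry and medium for IL-4. Advance only a layout that supplies both.

Finally, measure B-cell proliferation, since the remnant may lower potency. If growth is poor, immunoblot for unseparated protein.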